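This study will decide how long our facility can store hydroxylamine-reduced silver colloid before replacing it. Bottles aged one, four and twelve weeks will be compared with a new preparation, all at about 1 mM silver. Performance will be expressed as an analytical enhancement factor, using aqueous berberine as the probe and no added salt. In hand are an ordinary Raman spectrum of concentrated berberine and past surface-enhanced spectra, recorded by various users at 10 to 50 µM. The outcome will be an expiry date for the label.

All bottles will be measured afresh at 1 µM berberine, by mixing one volume of 20 µM stock with nineteen of colloid and reading immediately. The past spectra will not be used to set the date.

Because berberine drives the aggregation, its signal is highest near 1 µM, several times lower at 10-100 µM and absent at 0.1 µM. The enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), also counts unadsorbed molecules. A tenfold overdose can therefore understate it by a few tens of times and condemn good colloid.

The optimum is only approximately known and could move during storage. We will check each bottle at 0.1, 1, 10 and 100 µM, refine around its best point and report any shift. The strongest extinction band near 700 nm will serve as a cross-check. Neither visible aggregation nor calculated monolayer coverage will be accepted as locating the optimum.

Intensities will be areas over 1242-1308 cm⁻¹, taken at matched settings and mixture age. Expiry will be based on a decline at the common concentration that clearly exceeds the expected 5-10% repeat scatter.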